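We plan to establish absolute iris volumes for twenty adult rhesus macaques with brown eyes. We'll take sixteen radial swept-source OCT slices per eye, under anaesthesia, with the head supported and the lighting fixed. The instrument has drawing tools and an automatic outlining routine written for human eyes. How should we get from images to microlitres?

Motion is the usual worry with animals, but anaesthesia and head support should largely take care of it.

Think instead about measuring an object whose edges are faint. Software may stop where the signal fades, although the object continues, and it will then fall short on every repeat. In human eyes, automatic outlines routinely omit the iris root and pupil margin, probably because pigment dims the first and the second merges with the lens. The loss is about 7-10% of iris volume, even on clear scans. Your macaques are pigmented too, so I suspect that your reference values would come out low, though I can't say by how much.

Start with automatic outlines, but correct a subset by hand before trusting them. On every slice, extend the iris to the ciliary body junction, the pupil margin and the outer border of the posterior pigment epithelium. Have a second reader check, recompute, and take the paired differences. If the volumes consistently rise, correct the remaining eyes or apply your own offset, labelled as an estimate. Don't borrow the human figure of 3-3.5 µL.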